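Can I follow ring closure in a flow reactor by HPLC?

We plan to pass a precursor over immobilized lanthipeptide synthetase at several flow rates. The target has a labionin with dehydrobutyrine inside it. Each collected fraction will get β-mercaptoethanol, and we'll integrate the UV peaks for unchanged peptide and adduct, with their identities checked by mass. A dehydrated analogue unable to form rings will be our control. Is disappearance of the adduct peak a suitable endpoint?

You could end up slowing the pump to remove a peak that comes from finished product. Dehydrobutyrine directly after the central residue of a labionin adds β-mercaptoethanol in at least one scaffold, under conditions too mild for the same residue in a linear peptide. A flat control trace therefore doesn't show that your adduct represents leftover dehydroalanine. It isn't known how widely this applies, so test your own product.

Split each fraction before adding thiol. Treat one part with iodoacetamide and check its mass for +57.02 Da, the sign of free cysteine. For fractions without that signal, look for reduced MS/MS cleavage inside the rings, then submit a hydrolyzed, derivatized sample for LC-MS. You need that last measurement because a reaction that stops at lanthionine plus dehydroalanine has used up its cysteine and weighs exactly what your target does.

Set the endpoint by loss of free cysteine and confirmed labionin formation. Choose a flow rate that achieves both, even if the adduct peak remains large.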